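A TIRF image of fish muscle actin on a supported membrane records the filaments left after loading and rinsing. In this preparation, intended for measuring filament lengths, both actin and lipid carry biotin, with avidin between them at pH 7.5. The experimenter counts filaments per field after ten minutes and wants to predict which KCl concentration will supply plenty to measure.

Retention requires approach followed by binding. Before saturation, count is therefore roughly proportional to concentration × time × approach probability × capture probability. Biotin's strength cannot compensate for an approach probability near zero.

Actin is negative, so positive avidin favours approach, and salt screens that advantage. Hence choose 50 mM KCl. Negative native streptavidin reverses the argument, requiring 0.5–1 M, while nearly neutral neutravidin permits either.

This model is qualitative, so verify coverage at low and high salt. Nonspecific attachment also contributes counts, so assess it separately using biotin-blocked linker.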